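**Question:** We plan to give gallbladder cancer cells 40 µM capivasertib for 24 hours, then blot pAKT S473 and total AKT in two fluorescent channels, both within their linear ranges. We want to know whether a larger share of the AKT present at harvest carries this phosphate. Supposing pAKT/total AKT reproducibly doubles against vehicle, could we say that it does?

**Best answer:** You are dividing by something the treatment could alter, and a shrinking divisor lifts a result unaided. Exon arrays suffer from a related problem: when software exaggerates a whole gene's rise, exons measured against it falsely appear to be skipped. A day of capivasertib at your dose can indeed lower total AKT, and halving it would double your ratio with no extra pAKT.

That misleads, however, only when the ratio stands in for an amount. You are asking about a share of whatever AKT remains. If the pool halves while pAKT holds steady, the phosphorylated share really has doubled.

So yes, you could. Divide pAKT by total AKT in each lane, compare with matched vehicle, and report that the phosphorylated fraction is about twice as large.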